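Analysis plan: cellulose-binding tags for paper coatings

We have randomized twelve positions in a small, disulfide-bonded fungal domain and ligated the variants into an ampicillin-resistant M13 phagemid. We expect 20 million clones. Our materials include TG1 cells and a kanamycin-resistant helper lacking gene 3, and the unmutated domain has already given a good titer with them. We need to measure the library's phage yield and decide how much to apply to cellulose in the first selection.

The parent titer will not be used to predict library yield. Superinfecting an F-positive library culture with this kind of helper can give several logs fewer particles than the parent does. Released phagemids may enter neighboring cells through F pili and spread harmful variants, although this is unproven and the evidence covers few scaffolds.

We will first superinfect small cultures of parent, library and an equal mixture. If the library yields well, we will keep superinfection. A mixture giving far below half the parent titer will indicate that the library suppresses other cells. If library yield is poor, production will move to cells without pili:

1. Transform F-negative DH5alpha with helper DNA, since it cannot be infected, and make the cells electrocompetent.
2. Electroporate the ligation into TG1, grow without helper and purify the plasmid pool.
3. Electroporate the pool into the helper-carrying cells and count transformants, T. For N equally abundant clones, expected retention is 1 − exp(−T/N). We need 60 million transformants to retain about 95%.
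4. Allow recovery, then grow overnight at 32°C in a non-baffled flask with 50 µg/mL ampicillin and 70 µg/mL kanamycin.
5. Pellet the cells and titer the supernatant on TG1. Expect 10^10 to 10^11 ampicillin-resistant units per mL. Kanamycin-resistant units, representing packaged helper, should be over 1,000-fold fewer.
6. Calculate copies per clone as titer × volume / N. At those titers, 1 mL supplies 500 to 5,000 copies. Pan directly from buffered, blocked supernatant, omitting PEG precipitation as a precaution against aggregates.
7. Recover bound phagemids by infecting TG1, purify their plasmids and resume at step 3.

We will sequence the pool before and after packaging to detect lost diversity. Folding and display will need separate checks, because titer establishes neither.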